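Dear colleague,

Anyone timing a molecular motor by its attached bead would assume that the clearest circles make the best data. Yet many working motors produce only smudges, and the clear circles can be the slow ones, possibly through extra drag. Choosing them undercounts rotors and can underestimate speed.

Likewise, people tracking fishing boats often accept a port visit only if a position was transmitted from the harbour. Silent visits vanish, and two trips become one, until landing receipts expose the omission. In each case, lacking the customary evidence is confused with being absent.

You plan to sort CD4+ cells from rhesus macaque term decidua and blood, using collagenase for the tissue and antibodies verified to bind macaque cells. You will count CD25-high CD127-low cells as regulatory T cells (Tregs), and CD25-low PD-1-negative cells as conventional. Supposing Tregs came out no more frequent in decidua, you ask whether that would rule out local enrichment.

Your count also rests on customary evidence, and will run low wherever real cases lack it. In human term decidua, some Tregs express CD127. If macaque Tregs do too, they are your smudged rotors and silent visits, and you could miss a true enrichment. Human findings are mixed, and for macaques I have only a suspicion.

Your landing receipts are FOXP3 and Helios. Stain fixed spare aliquots from several animals, and see how many double-positive cells your gate rejects. Compare its purity and recovery with the gate recommended for human decidua, CD25-high CD26-low regardless of CD127, and switch if that performs better. Keep CD25/CD127 for blood. Also try collecting conventional cells as all CD25-low/intermediate cells, since PD-1-high FOXP3-negative cells are probably conventional effectors, at least in humans.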